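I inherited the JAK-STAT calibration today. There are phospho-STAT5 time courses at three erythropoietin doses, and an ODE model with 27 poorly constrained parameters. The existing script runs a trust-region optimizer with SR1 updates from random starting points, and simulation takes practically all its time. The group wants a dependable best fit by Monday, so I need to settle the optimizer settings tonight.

I'll minimize each step's quadratic model within the gradient–Newton plane, replacing the Newton direction with the lowest eigenvalue's eigenvector when the scaled Hessian is indefinite. Solving exactly over all parameters is affordable, but usually yields fewer successes per gradient evaluation, probably because it follows SR1's errors, including unhelpful negative curvature. Findings vary among labs, so I'll try both from identical starts, counting finishes within two negative log-likelihood units of the pooled best. I'll compare those counts, raw and per gradient evaluation, and switch only if exact solving clearly wins.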